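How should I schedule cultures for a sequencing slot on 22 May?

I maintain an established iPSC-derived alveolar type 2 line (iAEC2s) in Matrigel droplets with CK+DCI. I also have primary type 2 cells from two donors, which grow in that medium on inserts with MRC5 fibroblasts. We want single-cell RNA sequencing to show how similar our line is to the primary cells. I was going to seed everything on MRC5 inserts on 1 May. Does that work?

Keep the iAEC2s feeder-free. Within a week, MRC5 cells can lower their SFTPC and push some into a KRT17-positive transitional state, so your design would understate the similarity. Seed the primary cells with fibroblasts on 1 May. Plate the faster-growing iAEC2s alone on 15 May, at 400 cells/µL of Matrigel. Feed both CK+DCI and capture them at similar confluence on 22 May, reporting that feeders and duration differed. The evidence covers only one iPSC line, fibroblast line and medium, so pilot your growth rates and check SFTPC and KRT17 after a week with and without feeders.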